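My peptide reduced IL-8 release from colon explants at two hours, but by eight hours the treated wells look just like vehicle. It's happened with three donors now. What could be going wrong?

Most likely the peptide is being degraded, since colon explants are rich in proteases. Measure intact peptide in the medium by LC-MS at 0, 2, 4 and 8 hours, including tissue-free wells to reveal sticking to plastic. If the tissue removes it, redose every two hours or try a stabilized analogue.

Alternatively, IL-8 from cutting injury may swamp an early effect, or the receptor may desensitize.

With your next donor, rest and wash the explants for an hour or two, then compare a single dose with fresh medium and peptide every two hours, each with matched vehicle. Restored suppression points to peptide loss or IL-8 accumulation. Continued fading suggests desensitization or tissue deterioration, so check LDH release.

First, though, rerun your eight-hour supernatants more dilute, because a saturated ELISA hides differences.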